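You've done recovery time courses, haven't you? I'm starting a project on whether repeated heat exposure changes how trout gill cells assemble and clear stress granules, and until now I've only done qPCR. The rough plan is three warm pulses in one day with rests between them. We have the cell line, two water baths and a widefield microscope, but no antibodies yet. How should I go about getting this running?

Start by getting one pulse and its recovery working, since clearance time sets your rests.

- Order G3BP1 and TIA-1 antibodies whose immunogens closely match trout. Validate them with arsenite (try 0.5 mM, one hour), checking that cycloheximide prevents the puncta. Oligo(dT) FISH is a species-independent fallback.
- Keep one bath at growth temperature, usually 19°C. In the other, try 25, 28 and 31°C for 30 minutes in sealed dishes, monitoring a dummy dish's temperature.
- Using the mildest effective heat, fix in 4% paraformaldehyde after 0, 30, 60, 120 and 240 minutes of recovery.
- Then run three pulses, sampling after each pulse and during each recovery, alongside unheated and final-pulse-only controls.

Widefield is fine. Score 100 cells per condition on three separate days, and check viability. Count granules using G3BP1, since earlier stress can move nuclear TIA-1 into the cytoplasm, a shift that can accompany weaker assembly. That's uncertain in heated trout cells, so check TIA-1's location before each pulse.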